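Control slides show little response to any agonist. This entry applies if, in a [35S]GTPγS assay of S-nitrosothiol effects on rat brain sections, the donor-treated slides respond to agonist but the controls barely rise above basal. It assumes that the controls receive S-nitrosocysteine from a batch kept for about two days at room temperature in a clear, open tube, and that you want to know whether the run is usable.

Suspect the control solution first. S-nitrosocysteine stored this way shuts down nearly all receptor-stimulated binding, and a missing S-NO peak is no evidence that it is harmless.

Treat adjacent sections with buffer, fresh donor, the old donor and thiol-free vehicle of the same age. Measure basal and stimulated binding for every receptor you study.

If the old vehicle inhibits, investigate the synthesis mixture, where a pH shift or nitrite-derived oxidants may be at work. If the old donor inhibits and its vehicle does not, breakdown products are a more plausible explanation. If buffer sections also fail to respond, check the agonist, radioligand and tissue. Retain the old stock as a control only if it matches a working buffer condition.

Do not report the gap between fresh and inhibitory old stock as a donor effect. Repeat the run against buffer, and accept an effect as specific when 1 mM dithiothreitol during labeling reverses it and other fresh S-nitrosothiols reproduce it.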